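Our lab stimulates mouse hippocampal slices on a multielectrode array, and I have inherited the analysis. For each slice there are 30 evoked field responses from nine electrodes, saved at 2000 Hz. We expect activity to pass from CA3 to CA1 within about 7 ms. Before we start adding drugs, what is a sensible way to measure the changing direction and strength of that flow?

Accepted answer: Your repeats share a circuit but carry different noise, so averaging separately estimated networks damps accidental links. Feeding all the repeats into a single General Linear Kalman Filter loses that protection. At your rate, with standard constants around 0.02, it can overfit badly enough to obscure the source, even though the residuals look great.

I would run that filter 30 times per slice, once per response, with 14 lags and both adaptation constants at 0.03. Turn the coefficients at each lag r into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). Then score flow from j to k as |A_kj|² / Σ_m |A_km|², averaging over responses and your chosen frequencies.

You pay with delayed peaks. If that matters, a joint fit becomes reasonable after antialiasing and resampling to 500 Hz with four lags, though very brief interactions may vanish.

This advice has had little testing, so use CA3 as your check. Bootstrap its peak outflow advantage over the next strongest site across mice, look for a 95% interval above zero, and try adjacent settings.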